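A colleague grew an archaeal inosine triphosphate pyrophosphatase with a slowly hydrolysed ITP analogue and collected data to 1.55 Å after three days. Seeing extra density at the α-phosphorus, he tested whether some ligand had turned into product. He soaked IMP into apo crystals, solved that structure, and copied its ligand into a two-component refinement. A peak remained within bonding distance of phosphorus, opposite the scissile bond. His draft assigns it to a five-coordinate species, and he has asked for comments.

The refinement excludes only a mixture containing the soaked pose. IMP generated in the crystal may sit differently, because in-line attack inverts the phosphorus and puts the new oxygen just where this peak lies. That arrangement can survive without ordered metal or leaving group. Added IMP can adopt a relaxed pose that leaves the oxygen site vacant, and no adjustment of occupancy will then fill it.

The essential missing experiment is to let the original co-crystals react to completion.

1. Repeat the analogue co-crystallization unchanged and let the drops age. Add no further analogue, which could maintain bound substrate.
2. Follow hydrolysis by assaying drops or by phosphorus-31 NMR. Allow about 3/k for 95% conversion, where k is the observed first-order rate constant. Harvest at several ages because solution and crystal rates can differ.
3. Accept a crystal as finished when its omit map has lost the β- and γ-phosphates but keeps a well-defined monophosphate. Use phosphorus anomalous signal as a check where available. Without this independent evidence, the argument would be circular.
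4. Refine without ligand first, then build IMP from omit density without borrowing a pose. Reproduce it in several crystals.
5. Superpose aged and soaked structures on the three-day model, and see which supplies an oxygen at the peak.
6. Refine analogue at q and aged IMP at 1 − q, keeping both tetrahedral. Obtain q from the leaving group, assuming it departs once cleaved.

He should also check whether the leaving group is weaker than the α-phosphate, whether its B-factors climb at full occupancy, and whether the attacking water fades. These signs favour a mixture. A flat-looking phosphate settles nothing, since two opposed tetrahedra can average to that shape.

The precedent is a single dUTPase, and the relaxation was inferred. IMP might relax or leave during ageing, and if both preparations agree, either reference is usable. The five-coordinate assignment should wait for this comparison.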